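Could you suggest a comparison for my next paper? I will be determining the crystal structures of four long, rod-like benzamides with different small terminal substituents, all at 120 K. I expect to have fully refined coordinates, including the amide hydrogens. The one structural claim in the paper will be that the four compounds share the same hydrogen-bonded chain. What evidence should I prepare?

An ordinary XPac comparison will do. Partial matches become a trap when you claim that whole crystals are isostructural: XPac can match alternate molecules in three dimensions, and Mercury's 15-molecule cluster can match a single double layer of rods. Your claim concerns only a chain, and it holds however those chains pack together. You therefore don't need a complete overlay of 20 to 30 molecules. Run XPac with default settings on corresponding core atoms, and view the match. If it covers the whole hydrogen-bonded motif in all four, report the shared chain.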